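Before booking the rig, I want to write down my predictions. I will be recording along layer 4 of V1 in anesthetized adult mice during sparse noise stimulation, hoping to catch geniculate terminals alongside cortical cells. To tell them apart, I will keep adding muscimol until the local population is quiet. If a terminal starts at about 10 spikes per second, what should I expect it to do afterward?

I should plan for a steep fall and keep any axon-shaped unit that goes on firing. With this much muscimol, the average loss is around 80%, which would take 10 spikes per second down to about 2 while the cortical cells sit near zero. Individual terminals will scatter around that. Labs have not all seen the same thing, so I will check my own before-and-after rates, with a vehicle run if I can.

If I held out for 10 spikes per second, I would end up calling real terminals cortical. To keep that expectation out of my sorting, I will label the waveforms first, looking for a second peak that runs beyond 1 ms and covers a wide stretch of the probe. Any such unit still active among hushed neighbors goes down as a putative axon.

Confirmation needs a second pipette in the dorsal lateral geniculate. I will inject 100 nL of 100 µM tetrodotoxin there while V1 is still suppressed, and count a unit as thalamic if its leftover firing collapses.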